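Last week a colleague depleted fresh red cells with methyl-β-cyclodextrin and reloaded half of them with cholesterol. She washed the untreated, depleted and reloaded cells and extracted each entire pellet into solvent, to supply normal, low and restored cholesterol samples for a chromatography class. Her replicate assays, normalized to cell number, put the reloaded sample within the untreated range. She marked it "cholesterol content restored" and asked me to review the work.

Accepting add-back on a total cholesterol assay is the usual practice, and its weakness is that a total says nothing about location. Reloaded red cells can hold a normal amount while their cholesterol-enriched rim domains are still missing and they still pass poorly through filters. When intact cells are used to test deformability, that calls for live imaging, with domains counted at the rim and centre.

Here, however, every pellet went into solvent, and the extracts are the product. Extraction erases membrane organization in all three samples alike. A cholesterol molecule runs the same way in chromatography whichever part of the cell it came from, and nobody is drawing a conclusion about cell mechanics.

Her assay therefore measures exactly the property that the class needs. She washed away the loading solution, which would otherwise inflate the value, and normalized to cell number, which allows for cells lost in handling. Agreement with the untreated range also rules out appreciable overshoot. I approved the label as written, and the samples can go to the class without further work.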